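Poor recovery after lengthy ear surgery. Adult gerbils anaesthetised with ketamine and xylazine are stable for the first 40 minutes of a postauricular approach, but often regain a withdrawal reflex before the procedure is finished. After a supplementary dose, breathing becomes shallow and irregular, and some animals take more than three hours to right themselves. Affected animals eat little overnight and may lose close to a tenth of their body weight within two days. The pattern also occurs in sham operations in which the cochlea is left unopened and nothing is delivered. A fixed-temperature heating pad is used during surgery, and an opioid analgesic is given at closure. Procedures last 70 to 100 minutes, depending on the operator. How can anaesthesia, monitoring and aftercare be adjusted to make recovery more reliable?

Switch to isoflurane, about 1.5 to 2% in oxygen by nose cone. Ketamine and xylazine wear off too early for this operation, and the supplement, probably compounded by hypothermia, best explains the slow recovery. Agree these changes with your vet:

- If injectables must stay, supplement with ketamine alone at a third of the starting dose, and reverse xylazine afterwards with atipamezole (0.5 to 1 mg/kg).
- Maintain 37 to 38°C with rectal feedback, checking breathing, saturation and reflexes every five minutes.
- Give meloxicam (1 to 2 mg/kg) and local bupivacaine before incision, and review the opioid dose, which can prolong sedation and suppress appetite.
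- Provide warm subcutaneous saline (1 to 2 mL), heated recovery and moist food.

Weigh daily, and seek veterinary review for persistent anorexia or 10% loss.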